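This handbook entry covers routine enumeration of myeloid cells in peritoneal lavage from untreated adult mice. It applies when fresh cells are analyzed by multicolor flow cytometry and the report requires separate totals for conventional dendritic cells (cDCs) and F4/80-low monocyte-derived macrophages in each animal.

A quick analysis that equates CD115 with macrophages reports too many macrophages and too few cDCs, because the CD115+ CD11c+ population contains both.

1. Stain surface markers on ice, because CD115 is easily lost.
2. Fix, permeabilize and stain RELMα, since CD64 and CD206 cannot adequately resolve the mixture. A matched fluorescence-minus-one control establishes background.
3. Restrict live CD45+ lineage-negative singlets to F4/80-low MHCII+ cells, which removes large macrophages and MHCII− monocytes.
4. Record CD115+ CD11c− cells as macrophages and CD115− CD11c+ cells as cDCs, as these need no further division.
5. **Divide each mouse's double positives into RELMα+ macrophages and RELMα− cDCs**, because RELMα marks the cells that depend on CCR2, as monocytes do.
6. Flag Ly6C+ RELMα− double positives, which may be immature monocyte-derived cells.
7. If separation is poor, count the double positives under each lineage in turn to show the uncertainty.
8. Recheck CCR2 or Flt3L dependence after treatments or in other tissues. The steady-state evidence is limited, type 2 cytokines induce RELMα, and inflammation brings in RELMα− monocytes.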